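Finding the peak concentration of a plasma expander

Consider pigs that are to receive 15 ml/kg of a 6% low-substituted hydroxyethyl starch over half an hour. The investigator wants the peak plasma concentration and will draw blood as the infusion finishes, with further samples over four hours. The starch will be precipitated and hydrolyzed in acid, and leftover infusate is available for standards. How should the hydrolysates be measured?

Most people would choose an enzymatic glucose kit, reasoning that freshly infused starch must still resemble the standards. Yet that assay, which sees only unsubstituted glucose, can already read about 20% below total glucose at the peak. Lightly substituted material probably disappears during the infusion itself.

Instead, boil 0.5 ml hydrolysate for 20 minutes with 5 ml of 0.6 M o-toluidine in acetic acid, cool, and read against standards at 405 nm. Because this also counts substituted glucose, it should be more accurate. Apply it to every sample, including the earliest.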